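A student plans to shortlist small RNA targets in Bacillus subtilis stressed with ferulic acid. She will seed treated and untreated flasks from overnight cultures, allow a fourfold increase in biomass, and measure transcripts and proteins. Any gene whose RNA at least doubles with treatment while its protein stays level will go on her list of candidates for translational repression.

**Why might her rule mislead?** A quarter of the biomass still comes from the inoculum. Messages last minutes, whereas most proteins linger until diluted.

**What else could flatten a protein ratio?** The control could start out already stocked, or the protein could respond sluggishly regardless of its starter. The former is favoured in anaerobic E. coli given aromatic inhibitors, and needs checking in Bacillus.

**What should she do?** She should measure candidate proteins in both inocula, sample again beyond fivefold growth, and withhold the shortlist until she has both results.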